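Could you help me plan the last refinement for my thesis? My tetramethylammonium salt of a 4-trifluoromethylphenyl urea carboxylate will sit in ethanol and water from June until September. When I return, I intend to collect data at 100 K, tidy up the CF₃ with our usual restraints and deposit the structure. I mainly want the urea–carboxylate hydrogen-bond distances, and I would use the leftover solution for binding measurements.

Allow for September's crystals being another compound. A salt of just this kind turns its aryl CF₃ into a carboxylic acid during weeks in aqueous ethanol. Your usual restraints could force fluorines onto oxygen sites and leave you depositing a molecule that isn't there.

1. Put aside some dry starting solid in June, and keep the liquor when you harvest.
2. Compare both with a washed crystal by negative electrospray at high resolution. A new ion at the parent mass minus 23.998 Da signals conversion. The crystal's spectrum decides what you refine.
3. If the crystal has that ion, remove the fluorines and inspect the difference map. Try a flat carboxyl group, with oxygens about 123° apart. Bonds near 1.21 and 1.31 Å indicate the acid, while two near 1.25 Å indicate carboxylate.
4. Reconcile the protonation with the number of cations before tabulating hydrogen bonds.
5. If the crystal retains CF₃, model any disorder normally.

Deposit whichever compound the crystal supports, and make a fresh solution for the binding work unless the leftover one passes a purity check.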